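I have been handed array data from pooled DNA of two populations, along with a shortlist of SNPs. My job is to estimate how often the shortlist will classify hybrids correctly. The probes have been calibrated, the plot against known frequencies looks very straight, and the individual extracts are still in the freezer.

My default would be to simulate straight from these frequencies, but pools can inflate divergence despite a superb r². Withholding pools would preserve that bias.

I need some extracts typed separately, so I can compare pooled and individual Fst against one reference. Then I'll substitute 0.025 for zeros and 0.975 for ones, and replace each f with the first Beta(kf, k(1 − f)) draw that narrows the population gap. I'll try k = 200 for both populations, going lower until panel Fst loses at least the measured surplus. I'll simulate from those values without calling them unbiased.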